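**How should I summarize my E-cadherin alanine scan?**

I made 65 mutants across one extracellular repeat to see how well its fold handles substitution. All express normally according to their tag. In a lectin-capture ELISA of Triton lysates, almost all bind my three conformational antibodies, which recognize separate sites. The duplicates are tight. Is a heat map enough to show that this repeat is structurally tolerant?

Your heat map would show only that binding survives in solubilized, lectin-captured material. The same mutants can look much worse in cells, and tight duplicates won't reveal that. It doesn't happen in every region, so test yours. Run the panel, including all the good binders, by flow cytometry on fixed, permeabilized cells with titrated antibodies. Normalize mock-subtracted signals to wild type, and in both assays flag mutants with all three antibodies under 50%. Plot the formats side by side, replicate the mismatches, and claim tolerance only where both show retained binding.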